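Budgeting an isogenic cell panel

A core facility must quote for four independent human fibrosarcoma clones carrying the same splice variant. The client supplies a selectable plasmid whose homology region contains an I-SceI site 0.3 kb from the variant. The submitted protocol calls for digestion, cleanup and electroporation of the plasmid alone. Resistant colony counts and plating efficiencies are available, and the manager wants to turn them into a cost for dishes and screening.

A quote must account for the small share of resistant colonies that are both targeted and edited:

Dishes = clones wanted / (viable cells per dish × integration frequency × targeted fraction × retention fraction).

The submitted protocol weakens the last three terms. Donor cut before electroporation may give only a third as many colonies, and targeting can be so rare that tripling the cells does not rescue it. Moreover, most targeted clones lose an edit lying so near the break.

The facility should therefore move the site about 1 kb from the variant, with homology on both sides, and deliver circular donor with a source of nuclear-localized I-SceI. Reasonable planning values are then 0.001 for integration, 0.001 for targeting and two thirds for retention. At 100,000 viable cells per dish, four clones require 60 dishes on average, or about 6,000 colonies to screen.

These values rest on narrow evidence, and targeting varies severalfold. The price should remain conditional on a pilot with equal total DNA across conditions, and should cover junction PCR, backbone removal and sequencing.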